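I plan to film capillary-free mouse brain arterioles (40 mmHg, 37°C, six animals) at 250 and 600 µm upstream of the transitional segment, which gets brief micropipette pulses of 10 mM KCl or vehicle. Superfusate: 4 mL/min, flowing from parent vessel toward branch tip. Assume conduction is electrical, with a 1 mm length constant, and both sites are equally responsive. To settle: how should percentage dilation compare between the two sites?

Raising external potassium to 10 mM activates inward-rectifier channels and hyperpolarizes the transitional segment. That signal can travel upstream through gap junctions and relax the arteriolar muscle. Capillaries are unnecessary because the stimulus is applied directly to the remaining vessel.

Ejected KCl could also reach the recording sites through the bath and mimic conduction. To matter, it would have to raise potassium by a few millimolar at least 250 µm away, against the flow. Diffusion over that distance takes roughly 15 seconds, while a brief, small pulse is being diluted and swept toward the tip at 4 mL/min. Direct exposure should therefore be negligible, and the vehicle pulses cover mechanical effects of ejection.

With a 1 mm length constant, the signal retains exp(−0.25), or 78%, of its starting amplitude at 250 µm, and exp(−0.60), or 55%, at 600 µm. The ratio is exp(−0.35), about 0.70.

Both sites should therefore dilate almost simultaneously, with the 600 µm site showing about 70% of the percentage dilation at 250 µm, provided dilation is roughly proportional to hyperpolarization. For example, 20% at the nearer site would correspond to about 14% at the farther one. Vehicle should produce little change.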